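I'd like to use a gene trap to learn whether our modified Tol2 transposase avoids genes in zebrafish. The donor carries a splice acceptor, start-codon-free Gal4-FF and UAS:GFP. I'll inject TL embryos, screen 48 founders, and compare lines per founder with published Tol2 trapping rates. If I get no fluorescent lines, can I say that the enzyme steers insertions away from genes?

You couldn't. Your measure of where something lands depends on a second step, in which an attenuated protein must announce the landing while fused to a stranger and made in native amounts. If that step is too weak, as it probably is under those constraints, hits and misses look the same.

Gal4-FF can return nothing from a screen this size even with ordinary transposase. You would undercount insertions in genes and credit your enzyme with a preference it may not have, especially if the published rates used a stronger activator.

Build the donor with Gal4-VP16, which hasn't shown its feared toxicity as a trap fusion. Validate it using ordinary transposase, with about 25 pg each of plasmid and mRNA, plus a plasmid-only control that should stay dark. If you hope to keep Gal4-FF, include it now, image both at three days on the same settings, and reject it if it is fainter. Only then raise founders for both enzymes with one donor and one selection rule. With Gal4-VP16 and the brightest 20–30% raised, your ordinary-enzyme control should give roughly one line per seven founders.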